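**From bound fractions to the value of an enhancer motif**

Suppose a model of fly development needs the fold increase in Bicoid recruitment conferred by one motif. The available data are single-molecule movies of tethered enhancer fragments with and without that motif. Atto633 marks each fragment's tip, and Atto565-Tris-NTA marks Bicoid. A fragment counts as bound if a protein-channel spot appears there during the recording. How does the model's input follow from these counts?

Engineer a unique restriction site into the dye-bearing primer, map the fragments, then cut and wash away their tips before adding Bicoid.

To see why, let a fraction p bind genuinely. If the marker independently attracts the protein's label with probability a, the remaining fragments contribute (1 − p)a, giving

observed fraction = p + (1 − p)a.

Thus a hypothetical a = 0.2 converts 0.4 versus 0.1 into 0.52 versus 0.28, roughly halving the fold increase. Blank regions cannot reveal a, and bleached remnants may preserve it.

This pair's attraction is reported but unquantified, so compare motif-free fragments with and without cutting.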